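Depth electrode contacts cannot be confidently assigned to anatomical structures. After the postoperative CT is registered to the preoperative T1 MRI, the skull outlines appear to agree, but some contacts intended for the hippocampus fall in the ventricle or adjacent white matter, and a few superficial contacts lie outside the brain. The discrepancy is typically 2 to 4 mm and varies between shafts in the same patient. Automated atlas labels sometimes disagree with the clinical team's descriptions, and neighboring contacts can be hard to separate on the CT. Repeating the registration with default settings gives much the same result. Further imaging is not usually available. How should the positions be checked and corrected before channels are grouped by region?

The likeliest cause is postoperative brain shift, since air and CSF loss move tissue relative to a well-aligned skull. Residual registration error and mislocalized contacts come next.

Overlay the CT in a soft-tissue window on the T1 and inspect the ventricles, midline and intracranial air. Local mismatch suggests shift. A consistent offset or rotation calls for repeating the rigid mutual-information registration with manual initialization and with metal, air and neck masked out. For shift, refine using an intracranial mask, then try a tightly constrained nonlinear registration in ANTs, keeping it only if internal landmarks improve. Avoid the surface projection used for grids.

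Separate blurred contacts on the original CT with a wide bone window, fitting each shaft from its tip using the manufacturer's spacing and allowing for bending. Check the implantation record, because superficial contacts may really be outside the brain.

Label in native space using the patient's own FreeSurfer segmentation, recording tissue proportions within 2 to 3 mm of each contact. Review disagreements with the clinical team on slices along the shaft, using low signal amplitude as supporting evidence for white matter or CSF.

Exclude contacts outside the brain, flag unresolved ones rather than moving them to the intended target, and run the regional analysis with and without those flagged.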